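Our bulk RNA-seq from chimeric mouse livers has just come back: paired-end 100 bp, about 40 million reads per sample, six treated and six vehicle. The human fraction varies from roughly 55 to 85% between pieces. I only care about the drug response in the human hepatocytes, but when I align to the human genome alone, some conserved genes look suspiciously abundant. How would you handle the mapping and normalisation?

Align to a combined human and mouse reference, because mouse reads are almost certainly inflating those conserved genes.

1. Concatenate GRCh38 and GRCm39 and their annotations, prefixing chromosome names by species, and build one STAR index.
2. Count uniquely mapped pairs with featureCounts, using the correct strandedness. At your read length, most fragments can be assigned to one species.
3. Keep only human genes, then filter low counts and calculate DESeq2 size factors. Normalising both species together would turn differences in humanisation into apparent expression changes.
4. Plot human fraction against treatment and the leading principal components. Include it as a covariate if it explains variation, but compare both models if it differs by group, since the drug could itself alter the fraction. Include donor if there are several.

You should retain up to 22 to 34 million human reads per sample, which is ample. Check that the suspicious genes fall most in the least humanised samples. Running a public mouse-only liver dataset through the pipeline will reveal any genes that still cross-map.

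If an important gene loses many reads as ambiguous, try Salmon with a combined transcriptome. For pathway analysis, use the expressed human genes as background, since the non-parenchymal cells are mouse.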